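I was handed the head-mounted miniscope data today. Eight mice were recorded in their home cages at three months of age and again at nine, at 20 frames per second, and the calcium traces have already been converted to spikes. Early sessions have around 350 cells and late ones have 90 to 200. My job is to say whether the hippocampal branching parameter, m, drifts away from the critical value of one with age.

First I need to plot m against cell count for every session, so that I can compare ages at one adequate count. I will draw many random subsets at several sizes, sum their spikes into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k over shared lags covering several decay times.

My instinct was to keep every cell, since multistep regression tolerates randomly missed spikes. But a miniscope watches the same cells throughout and pools their spikes over 50 ms. That combination pulls m down, so losing cells could pass for ageing. Having each mouse as its own control does not protect me.

With ages hidden, I will pick a count on the plateau. I expect 125 or more, but that guide comes from a single model, so my curves decide. Cutting everything to 90 is tempting, yet the bias at small counts also varies with the true m. Instead I will list the sessions that fall short, average repeated draws for the rest, and see whether other counts tell the same story.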